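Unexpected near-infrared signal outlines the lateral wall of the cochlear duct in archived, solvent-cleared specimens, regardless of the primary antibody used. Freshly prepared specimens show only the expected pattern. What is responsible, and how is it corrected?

The likeliest source is nonspecific fluorescence that develops in the stria vascularis during storage in dibenzyl ether (DBE), so check the medium and clearing dates. In pigmented mouse cochleae it appears after one to two weeks, at 647 and especially 790 nm, and grows until it can outshine real labelling. Strial pigment fades over the same period, but the mechanism is unknown, and albino tissue may or may not be spared.

To confirm it, compare archived and fresh specimens that received no antibodies, using identical settings. If both glow, suspect pigment, or fixative or blood autofluorescence, which is usually stronger at shorter wavelengths. Signal found only where secondary antibody was applied points to nonspecific binding or redistributed dye.

Fresh solvent is unlikely to reverse the change. For existing specimens, mask the stria or use an unaffected channel, since subtracting background from neighbouring tissue will not remove a localised source. Valuable material can be rehydrated, bleached and restained, but trial this on a spare.

For new specimens, clear in batches and image at a fixed interval within a week, storing them dark in full vials of peroxide-tested DBE. If they must wait, dehydrate in ethanol and clear directly in ethyl cinnamate, where signal and background stay stable for several weeks. It leaves more pigment, so check that any strial target is detectable. Bleaching before staining with 5% hydrogen peroxide in methanol overnight at 4°C reduces pigment but may not prevent this artefact. Check an unstained control, because incomplete bleaching may increase melanin fluorescence.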